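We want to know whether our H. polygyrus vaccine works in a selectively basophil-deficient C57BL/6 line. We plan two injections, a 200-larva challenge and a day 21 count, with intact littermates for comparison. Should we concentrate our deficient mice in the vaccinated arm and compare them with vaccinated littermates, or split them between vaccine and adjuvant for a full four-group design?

Best answer: An immune defect combined with a late count raises the question of whether every group will last that long. If the missing cells are needed to survive larval emergence, unprotected controls can vanish. Unvaccinated CCR2 knockouts, for instance, can die with gut bleeding on days 7–9, which favours comparing vaccinated groups directly.

That hazard goes with impaired monocytes or macrophages, however. Your line lacks basophils, a deficiency for which the ordinary design remains suitable.

Use all four groups. The deficient adjuvant arm lets you separate an effect on baseline burden from an effect on vaccination. Count everyone on day 21, calculate protection against each genotype's own controls, and test the interaction.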